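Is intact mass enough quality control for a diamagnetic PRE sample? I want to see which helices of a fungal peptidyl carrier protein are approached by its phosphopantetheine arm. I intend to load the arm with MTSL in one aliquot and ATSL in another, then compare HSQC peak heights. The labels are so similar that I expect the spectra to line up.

A PRE ratio reports on distance only if the two spectra differ in the unpaired electron and essentially nothing else. Mass cannot tell you that.

The polyketide carrier mACP9 shows why. With ATSL on its arm, it has one mass, yet several amides give two peaks each, apparently from two long-lived docked arm conformations. The splitting requires the acetylated head group and hits the strongest PRE sites. MTSL reduced with ascorbate gives single peaks near the holo positions. Your domain could escape the problem, but it has the same mobile arm, so I wouldn't bet a sample on it.

Use ten equivalents of MTSL for 16 hours at 20 °C, desalt, and record everything paramagnetic. Add five equivalents of ascorbic acid from a 200 mM stock to that tube, and allow two hours at 25 °C. Don't substitute DTT or TCEP, which cleave the label off. Verify the pH and wait for the recovering peaks to plateau.

Finally, overlay the HSQC on probe-free holo protein at equal pH and temperature. If the peaks are single, full-strength and barely shifted, use that tube as your reference.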